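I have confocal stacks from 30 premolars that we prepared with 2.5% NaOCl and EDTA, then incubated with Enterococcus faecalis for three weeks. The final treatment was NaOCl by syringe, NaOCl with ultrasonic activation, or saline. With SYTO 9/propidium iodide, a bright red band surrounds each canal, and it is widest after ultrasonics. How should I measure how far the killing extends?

A band like yours can arise from two sources: dead bacteria, and NaOCl-damaged dentin that probably traps dye. EDTA aggravates the damage. Both signals fade outward, so band width and red/total fluorescence may overstate killing, and your preparation exposed even the saline group.

Start fresh premolars using saline and EDTA, reserving NaOCl for treatment. This artifact is not widely confirmed, so run uninfected teeth through each regimen and image matching locations with unchanged settings. Measure only bacterial signal within tubules, using criteria that find almost no killing in those uninfected teeth.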